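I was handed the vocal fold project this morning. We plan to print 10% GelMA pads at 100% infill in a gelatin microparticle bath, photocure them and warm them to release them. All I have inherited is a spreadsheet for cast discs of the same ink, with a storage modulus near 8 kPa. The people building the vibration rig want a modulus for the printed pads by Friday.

My first instinct is to allow for some dilution and a few voids, and quote a third of the cast value. That would probably be far too stiff. Full infill only tells me where the nozzle travels. Bath particles probably get caught in the ink and melt out, leaving pores everywhere, and the modulus can fall more than tenfold.

So I will divide by 15–20 and send them 0.4–0.5 kPa, marked as an order-of-magnitude estimate that could still be high. The divisor rests on narrow evidence, and I need our own.

I will make three independent print batches, log the pressures and cast controls from the same ink. Once the bath is gone, both groups get punched to 8 mm and tested between sandpaper-faced plates at 37 °C, 1% strain and 0.1 rad/s. Cast G′ over printed G′ becomes our divisor. I must tell the rig team that this describes slow deformation only.

Would another supplier rescue the stiffness? I doubt it, since the fabrication route can matter much more.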